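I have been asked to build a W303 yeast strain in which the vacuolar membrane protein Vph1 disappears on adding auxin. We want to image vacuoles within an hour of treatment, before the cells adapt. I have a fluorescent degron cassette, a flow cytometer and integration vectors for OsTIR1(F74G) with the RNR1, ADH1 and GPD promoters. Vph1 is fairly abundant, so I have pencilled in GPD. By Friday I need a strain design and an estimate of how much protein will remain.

I should cross out GPD and use ADH1. My instinct was that plentiful target needs plentiful receptor, but ADH1 already supplies enough. The very strong GPD (TDH3) promoter gains me nothing, and it can both erode the target before treatment and leave more afterwards. Perhaps surplus receptor occupies target and ubiquitin ligase separately instead of joining them, although that is unproven.

My estimate should be bolder, too. With ADH1, a protein like Vph1, around the 80th to 90th abundance percentile, can fall by about 90% in 30 minutes and over 95% in 60. Only proteins in the top 5% would make me budget two hours or more.

Here is my plan.

1. I will integrate ADH1-driven OsTIR1(F74G) and tag Vph1 with the fluorescent mIAA7 cassette, checking that the degron faces the cytosol. That tag shifts untreated levels by roughly 10%, against 20% for AID* and 35% for mAID.

2. I will keep an untagged strain for background, B, and a tagged strain without receptor for the reference signal, N.

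3. I will give growing cells 0.5 µM adamantyl-auxin and read fluorescence, F(t), at 0, 15, 30, 60, 90 and 120 minutes.

4. I will calculate basal loss as 1 − (F(0) − B)/(N − B) and the fraction remaining as (F(t) − B)/(F(0) − B). The second number alone would hide any loss before treatment.

5. If the curve flattens above 10%, I will compare RNR1 with ADH1 before adding receptor or localisation signals. I will keep whichever leaves least Vph1 at imaging time with tolerable basal loss.

6. If basal loss is too high, I will switch to GEM-GAL receptor expression with 800 nM estradiol. Brief pre-induction avoids the roughly one-hour lag of simultaneous addition, whereas overnight induction would leak more than ADH1.

These expectations rest on only a few abundant proteins, so my own time course must confirm them.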